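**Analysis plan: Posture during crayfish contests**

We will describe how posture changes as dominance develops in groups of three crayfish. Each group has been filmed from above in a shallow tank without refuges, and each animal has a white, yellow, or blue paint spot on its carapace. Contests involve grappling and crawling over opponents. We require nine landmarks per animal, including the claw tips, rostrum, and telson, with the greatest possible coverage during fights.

The paint spots distinguish a fixed set of continuously visible animals, allowing identity to be encoded in landmark names. We will therefore use single-animal DeepLabCut (`multianimal=False`) with 27 parts, including `white_rostrum`, `yellow_rostrum`, and `blue_rostrum`. This configuration predicts every part, whereas multi-animal mode tends to omit points during overlap and benefits little from additional annotation.

**Training.** Skeletons will connect only parts of the same crayfish. All three animals will be labeled per frame, with grappling well represented, in increments of approximately 200 frames until held-out accuracy stabilizes.

**Validation.** Because existing support is limited and largely from mice, we will also train a multi-animal model on identical annotations. Both will be scored on withheld contact and non-contact scenes. Correct predictions must match individual and landmark within a prespecified distance. Target match (correct points divided by all ground-truth points) will determine selection. Prediction match (correct points divided by predicted points) will be secondary because it overlooks omissions.

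**Quality control.** We will report location, part, and identity errors separately, flag jumps and implausible lengths, and exclude intervals when an animal is absent.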